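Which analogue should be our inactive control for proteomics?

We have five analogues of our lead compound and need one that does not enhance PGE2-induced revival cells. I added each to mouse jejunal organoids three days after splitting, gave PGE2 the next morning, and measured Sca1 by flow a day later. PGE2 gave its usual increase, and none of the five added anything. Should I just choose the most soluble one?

Best answer: You can't call any of them inactive yet. These cultures have spontaneous YAP activity for roughly 72 hours after splitting, and an analogue that sustains it could have arrived too late. PGE2 still works afterward, so your control wouldn't warn you.

Repeat with analogues on Day 1, PGE2 on Day 2 and flow on Day 3, using age-matched controls. Choose one for which (combination − PGE2) − (analogue − vehicle) stays near zero while a reference enhancer scores positive. Not every enhancer need share this timing dependence, so test all five.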